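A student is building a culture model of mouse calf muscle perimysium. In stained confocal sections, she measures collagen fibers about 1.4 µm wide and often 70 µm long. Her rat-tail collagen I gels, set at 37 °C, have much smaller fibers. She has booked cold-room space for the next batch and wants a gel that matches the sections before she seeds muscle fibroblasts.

Collagen fiber dimensions depend on how crowded the solution is during assembly, and heavy crowding with polyethylene glycol (PEG) makes fibers longer and thicker.

**1. Which condition should she try first?**

She should use 8 kDa PEG at 100% fractional volume occupancy (FVO) and 37 °C. Setting gels at 4 °C enlarges fibers, but probably not enough for perimysium.

**2. How does she prepare it?**

She calculates mg/mL as FVO × M / (2.52 × R³). An FVO of 1, a mass of 8,000 g/mol and an assumed hydrodynamic radius of 2.5 nm give about 200. She mixes double-strength PEG in PBS 1:1 with collagen (2.25 mg/mL, pH 7.5), incubates for an hour and rinses twice with PBS.

**3. Would larger PEG make larger bundles?**

No. At the same FVO, fibers become smaller as PEG gets larger, possibly through increased viscosity, although uncrowded gels remain finest. These trends have little independent confirmation, so she should bracket the dose and measure gels and sections with the same ridge-detection analysis.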